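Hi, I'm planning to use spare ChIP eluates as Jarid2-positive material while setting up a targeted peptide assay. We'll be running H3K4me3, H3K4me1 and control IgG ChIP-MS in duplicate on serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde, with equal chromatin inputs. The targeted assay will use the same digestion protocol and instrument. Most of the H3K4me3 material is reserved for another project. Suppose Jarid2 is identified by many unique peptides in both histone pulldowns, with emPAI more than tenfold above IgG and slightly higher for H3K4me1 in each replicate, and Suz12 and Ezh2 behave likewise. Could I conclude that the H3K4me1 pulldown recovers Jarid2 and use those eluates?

I need these eluates to contain Jarid2 peptides that the targeted assay can detect. My first hesitation is emPAI, which was devised as a rough abundance estimate from the number of peptides observed. It saturates and is noisy at low counts, so a slight lead in two replicates would not establish that Jarid2 prefers H3K4me1, and the tenfold ratio over IgG is only approximate. But I need neither a preference nor an exact ratio. Many unique peptides in both replicates establish identity, and the large gap from IgG at equal input argues against ordinary bead background. Suz12 and Ezh2 behaving alike fits recovery of PRC2.

Could the biology be misleading me? I would expect Jarid2 at bivalent promoters carrying H3K4me3, but H3K4me1 flanks promoters and marks poised enhancers that also bind PRC2. Double crosslinking can capture neighboring complexes, and the antibody might cross-react with other methylation states. Those possibilities would matter if I were claiming direct binding to H3K4me1. Under every one of them, Jarid2 is still in the tube.

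Next is whether the material transfers to the new assay. DSG leaves lysine modifications that heating does not reverse, and formaldehyde can also cost peptides, so some sequences predicted from uncrosslinked protein may be scarce. Yet the identifications would come from this same crosslinked material, with the same digestion and instrument, so I would already know which peptides survive. Targeted acquisition should generally detect them at least as well as discovery did. I am also using the eluates as positive material, which requires no known concentration.

Given those results, I can conclude that the H3K4me1 pulldown recovers Jarid2, with little risk of building the assay on a false positive. I would use those eluates and leave the H3K4me3 material for the other project.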